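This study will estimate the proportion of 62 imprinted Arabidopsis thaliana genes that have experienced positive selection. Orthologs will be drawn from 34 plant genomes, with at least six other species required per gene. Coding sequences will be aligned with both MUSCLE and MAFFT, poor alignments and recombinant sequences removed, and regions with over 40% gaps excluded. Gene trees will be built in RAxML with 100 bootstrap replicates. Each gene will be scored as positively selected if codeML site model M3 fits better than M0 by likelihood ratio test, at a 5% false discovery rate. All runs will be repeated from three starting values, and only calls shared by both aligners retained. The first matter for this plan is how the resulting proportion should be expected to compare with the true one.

Let's start with what this test was built to detect. M0 gives every codon the same dN/dS, while M3 allows several classes, none of which has to exceed one. To read a win for M3 as positive selection, we need genes that would otherwise have uniform constraint along their length. Real proteins don't: a gene with a core at 0.02 and loops at 0.5 can reject M0 decisively under purifying selection alone.

We might also worry that the assumed distribution of rates, or variation in synonymous rate, creates false sites above one. That can happen, but it is secondary here, because our rule never asks whether any site exceeds one. Two aligners, three starting values and false discovery control won't help either, since the heterogeneity is real and M0 really is false.

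So we should expect a substantial overestimate, with most of the 62 genes, possibly nearly all, scored as positive whatever the true proportion. We should instead compare M2a with M1a, or M8 with M8a, require a class with dN/dS above one, and apply the false discovery correction to those tests. M3 against M0 can be reported only as evidence that selective pressure varies among sites.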